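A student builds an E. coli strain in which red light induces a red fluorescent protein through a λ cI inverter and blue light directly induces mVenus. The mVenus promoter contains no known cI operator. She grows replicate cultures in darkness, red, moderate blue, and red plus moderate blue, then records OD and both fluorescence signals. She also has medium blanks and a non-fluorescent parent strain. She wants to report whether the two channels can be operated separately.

Question 1. Which blue-lit culture should she provisionally expect to contain less mVenus?

Answer. She should expect less under blue alone. Listing the repressor level for each condition shows that cI is high whenever red is absent, and high cI can suppress even an unconnected circuit. Counting only reporter burden would pick the doubly lit culture. The expectation rests on limited evidence and does not hold for every construct, so she must test it.

Question 2. What should she calculate?

Answer. She should obtain P, the background-corrected mVenus signal per OD, and then R = P(red plus blue) / P(blue alone). Repressor-associated suppression tends to put R above one, while output burden puts it below one. A value near one cannot distinguish independence from the two cancelling.

Question 3. If R exceeds one, how can she trace the cause?

Answer. She should repeat the comparison using the same red sensor without its inverter. If red no longer changes mVenus, the inverter is implicated. This does not prove that cI binds the partner's DNA, and it does not equalise burden, because the control's output is reversed and can be several times weaker.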